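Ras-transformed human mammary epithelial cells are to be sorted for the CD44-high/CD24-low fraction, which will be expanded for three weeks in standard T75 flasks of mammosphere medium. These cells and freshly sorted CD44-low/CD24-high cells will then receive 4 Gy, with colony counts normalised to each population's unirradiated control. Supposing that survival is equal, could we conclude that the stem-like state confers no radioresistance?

Unequal plating efficiency comes to mind first, but the separate controls account for it.

The weaker link is that identity is established three weeks before it matters. Conditions that select a cell type in suspension need not hold it steady on plastic. If the expanded culture has come to resemble its comparator, a real difference will be understated and perhaps dismissed.

In these cells, adherent growth in mammosphere medium can yield epithelial CD44-low/CD24-high progeny within 14 days, even after a very pure sort. Sorted non-stem cells die under the same conditions. Equal survival would therefore be inconclusive. The effect is unexplained and not seen consistently between laboratories, so measure the proportions in your own flasks.

For an interpretable comparison, expand both fractions attached in DMEM:F12 (1:1) containing 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone, which can maintain both for about a month. Stain for CD44 and CD24 weekly and on irradiation day, setting gates with parental cells.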